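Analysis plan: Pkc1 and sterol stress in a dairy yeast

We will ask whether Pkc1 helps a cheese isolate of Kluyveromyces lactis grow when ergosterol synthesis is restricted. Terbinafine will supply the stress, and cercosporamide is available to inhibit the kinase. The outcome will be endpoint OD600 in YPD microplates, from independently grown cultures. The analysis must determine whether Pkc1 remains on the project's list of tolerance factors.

Staurosporine will be included, and a cercosporamide negative will not remove Pkc1 from the list. This rule comes from Candida albicans. In one clinical isolate in YPD, both inhibitors potentiate fluconazole and fenpropimorph, but only staurosporine potentiates terbinafine, a drug to which laboratory PKC1 deletion strains are hypersensitive.

Single-compound titrations will identify doses that preserve most growth. Vehicle, cercosporamide and staurosporine will then share one plate, each with and without terbinafine. For each, we will calculate R as blank-corrected OD600 with terbinafine divided by blank-corrected OD600 without it. An inhibitor whose R falls below the vehicle's will be scored as enhancing the drug.

Can this design be counted on in K. lactis? The normalization accounts for each inhibitor's own toxicity, and the risk of relying on cercosporamide alone is real in that Candida isolate. Whether staurosporine reveals sensitization in our yeast is something to try, with this plate as the check. Given its many kinase targets, definitive assignment will rest on genetics. Enhancement by either inhibitor will send Pkc1 forward to genetic testing.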